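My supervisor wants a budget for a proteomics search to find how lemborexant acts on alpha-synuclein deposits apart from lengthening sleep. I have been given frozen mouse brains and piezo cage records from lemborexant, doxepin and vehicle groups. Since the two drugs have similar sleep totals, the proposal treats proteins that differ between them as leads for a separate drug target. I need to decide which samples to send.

Doxepin is our control for extra sleep, yet only piezo says that it delivered any. Those sensors can mistake sedated wakefulness for sleep, so our supposed new targets might simply be proteins that respond to sleeping longer. Before sending samples, I will budget for EEG/EMG under vehicle and both drugs at the original doses and timing. Unless the confidence intervals exclude drug differences in total and NREM sleep that are substantial relative to the gain, we must rematch doses by EEG or keep duration as an explanation for every hit.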